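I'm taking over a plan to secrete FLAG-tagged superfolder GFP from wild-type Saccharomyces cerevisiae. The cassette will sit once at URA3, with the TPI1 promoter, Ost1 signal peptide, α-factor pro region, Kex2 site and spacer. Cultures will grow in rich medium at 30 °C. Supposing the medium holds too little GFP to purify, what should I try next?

Before adding anything, I notice that the design keeps an old fix alongside its replacement. A workaround that outlives its problem can go on imposing costs, and those are easily mistaken for weak production.

The old fix is the pro region, which mainly helps this GFP enter the endoplasmic reticulum after translation. Ost1 gets it in during translation. The pro region still hurries it onward, but the hybrid can lose more to Vps10-dependent vacuolar sorting, for reasons not yet established. I could waste weeks on promoters while the cells discard what they already make.

So I'll shorten the leader, dropping the pro region, Kex2 site and spacer while keeping signal peptidase cleavage. The hybrid's success in Pichia and other labs' mixed results mean I must verify this. I'll blot cells and medium from the direct fusion, the hybrid and the complete α-factor leader, checking yield and size. If GFP still appears in vacuoles outlined by FM 4-64, I'll remove Vps10 domain 1, which should roughly double or triple the direct fusion's secretion, and confirm that carboxypeptidase Y remains intracellular.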